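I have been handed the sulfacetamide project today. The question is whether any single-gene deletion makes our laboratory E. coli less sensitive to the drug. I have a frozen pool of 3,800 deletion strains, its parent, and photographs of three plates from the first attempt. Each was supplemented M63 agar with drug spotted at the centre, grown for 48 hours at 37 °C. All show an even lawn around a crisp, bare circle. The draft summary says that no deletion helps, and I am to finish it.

I cannot sign off on that sentence, because these plates were read about five days early. The lawn grew where drug was scarce. A resistant cell inside a sulfonamide zone may still be partly inhibited and need about a week to make a visible colony. Three matching plates do not reassure me, since all three were stopped at the same time. Checking growth without drug would not help either, as such mutants can grow normally there. I will change the summary to "inconclusive" and start again.

First, I will spread ten million cells per 10 cm plate and spot the drug. Cells per strain under selection equal (cells plated / strains) × (selective band area / plate area). With about 200 mm² just inside the zone edge, that is (10,000,000 / 3,800) × (200 / 7,850), or roughly 67, which is ample.

Second, I will set up parent-only plates for the same duration, so that I can see how many colonies come from spontaneous mutation or weakening inhibition.

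Third, and most important, I will take pictures at 48 hours but score on day seven, keeping the agar from drying meanwhile. That endpoint rests on one species and medium, and the shortest adequate wait is unknown. I will count daily to see when the excess over the parent plates flattens.

Fourth, I will sequence up to about 48 zone colonies per plate and call only genes carried by two or more separate colonies. Enzymes that divert folate intermediates would be plausible hits.

Fifth, I will mix each candidate 1:500 with the parent, repeat the assay for the full week, and identify four zone colonies. Three or four matches will be strong confirmation.

If the circles stay bare, I will write that no resistance was detected under these conditions. Tiny effects, essential genes and deletions that disturb neighbouring genes could still escape me.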